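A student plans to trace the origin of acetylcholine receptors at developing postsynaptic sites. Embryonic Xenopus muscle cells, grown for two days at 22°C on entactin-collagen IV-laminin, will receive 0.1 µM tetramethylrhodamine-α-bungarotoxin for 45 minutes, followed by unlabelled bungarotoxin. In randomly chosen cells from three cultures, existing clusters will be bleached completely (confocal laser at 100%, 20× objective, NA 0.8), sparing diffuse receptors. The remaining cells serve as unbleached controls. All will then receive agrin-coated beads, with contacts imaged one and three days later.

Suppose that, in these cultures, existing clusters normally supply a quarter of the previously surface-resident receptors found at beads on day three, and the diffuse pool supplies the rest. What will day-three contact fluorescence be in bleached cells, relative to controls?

Let's follow 100 labelled receptors at a control contact on day three: 25 came from clusters and 75 from the diffuse pool. Bleaching darkens the first group, while receptors inserted later are invisible in both conditions.

Does the label last? Bungarotoxin binding is nearly irreversible, but receptors turn over. With a rough half-life of two to three days, we keep a third to a half of the signal. That should be measurable, and the loss cancels in our ratio.

Could we bleach diffuse receptors as they wander through the beam? At roughly 0.01–0.1 µm² per second, they travel a few micrometres in a minute's exposure. In a cell a hundred or more micrometres long, we lose perhaps a few percent.

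Could the light damage clusters and disperse them? Excited dyes do generate reactive oxygen, but it acts very locally, mainly on receptors we have already made invisible. Whether those reach the bead adds nothing to our signal. To shift the answer, scaffold damage would have to alter recruitment of diffuse receptors elsewhere for days, which is unlikely after bleaching small patches in cells that keep making protein.

So we expect day-three contacts in bleached cells to be about 75% as bright as controls, with the missing quarter representing the old clusters' contribution.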